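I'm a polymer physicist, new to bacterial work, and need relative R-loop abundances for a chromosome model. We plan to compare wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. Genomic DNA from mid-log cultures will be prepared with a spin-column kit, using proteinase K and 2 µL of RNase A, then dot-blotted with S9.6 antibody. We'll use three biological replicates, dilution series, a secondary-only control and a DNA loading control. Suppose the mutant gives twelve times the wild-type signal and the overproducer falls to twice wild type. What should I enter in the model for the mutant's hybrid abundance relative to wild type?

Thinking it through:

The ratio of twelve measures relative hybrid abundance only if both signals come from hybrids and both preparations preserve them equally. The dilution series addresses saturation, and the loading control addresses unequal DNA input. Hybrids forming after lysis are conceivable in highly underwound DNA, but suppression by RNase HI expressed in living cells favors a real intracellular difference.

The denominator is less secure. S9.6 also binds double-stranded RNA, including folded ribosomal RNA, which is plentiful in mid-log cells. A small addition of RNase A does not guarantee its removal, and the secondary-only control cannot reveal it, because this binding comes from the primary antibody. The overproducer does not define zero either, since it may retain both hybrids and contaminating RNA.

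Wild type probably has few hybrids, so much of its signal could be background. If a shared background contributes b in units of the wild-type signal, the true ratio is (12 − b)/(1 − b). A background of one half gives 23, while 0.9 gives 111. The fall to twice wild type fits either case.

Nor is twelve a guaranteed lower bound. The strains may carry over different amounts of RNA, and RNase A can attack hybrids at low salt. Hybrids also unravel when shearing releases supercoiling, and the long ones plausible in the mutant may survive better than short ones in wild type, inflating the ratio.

Does the rescue at least establish an increase? Not by itself. R-loops disturb transcription, so the mutant could accumulate structured RNA that also falls when RNase HI relieves the defect. That route is conjecture, but it means double-stranded RNA alone could give the pattern of one, twelve and two.

Digesting with RNase H alone would expose contamination, but could leave me seeking a small difference between two bright spots. It is better to remove the duplex RNA with RNase III.

I would therefore enter no value yet, and call twelve a ratio of S9.6-reactive material. Split every preparation in two, adding RNase III to both portions and RNase H to one. The usual working amounts are about 2 units of RNase III per 300 ng of DNA, for three hours at 37°C. The double digest should be nearly blank. Subtract it from its partner, and enter the mutant's difference divided by wild type's, or only a lower bound if wild type's is within noise.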